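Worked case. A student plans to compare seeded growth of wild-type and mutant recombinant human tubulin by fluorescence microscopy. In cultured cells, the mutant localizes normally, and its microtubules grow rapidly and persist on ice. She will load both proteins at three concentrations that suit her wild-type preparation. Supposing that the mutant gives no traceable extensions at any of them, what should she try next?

The conditions here were tuned for one material and handed on to another. Templated growth occupies a band between too little material to add and so much that it assembles by itself. A change that strengthens association can move this band downward.

Persistence on ice suggests such a change, so the student may have overshot, and a verdict of "assembly defective" could be backward. In yeast, an assembly-favoring tubulin can be measurable only where wild type is too dilute to grow. For her human mutant this is a suspicion to test, and the yeast concentrations should not be copied.

She should dilute the pure mutant stepwise from her own wild-type range to well beneath it, say to a tenth. If extensions appear, she measures several concentrations there. Where the proteins share no usable concentration, she compares the fitted slopes of growth rate against concentration.

If the entire series fails, she can try a 1:1 blend with wild type, an approach supported only by one yeast mutant. She should pick totals at which pure wild type grows but half that amount does not, and verify this with wild type alone at the largest half-dose. She then compares blend and wild type at equal totals, attributing the rates to the blend.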